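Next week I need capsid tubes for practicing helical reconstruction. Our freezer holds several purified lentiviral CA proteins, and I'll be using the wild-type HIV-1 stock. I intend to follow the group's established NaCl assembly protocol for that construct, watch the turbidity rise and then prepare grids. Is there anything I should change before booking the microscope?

Matching the recipe to the protein comes first, because salt and pH don't always transfer between related viruses.

The case I remember is wild-type HIV-2 GL-AN CA. Even with IP6, it does little or nothing in NaCl, yet it begins assembling within minutes in roughly 1 M glutamate. A borrowed HIV-1 buffer can make a sound preparation seem dead. If I were thawing that protein, I'd start with the full potassium glutamate recipe at pH 7.0. Since labs don't all get the same result, I'd also compare glutamate against 1 M and 3 M NaCl and image the products.

My stock is HIV-1 CA, though, and it assembles in NaCl. The protocol was established for this very construct, so I'm not borrowing anything. Moving to the glutamate and IP6 recipe would actually work against me, because HIV-1 CA makes mostly cones there and I want tubes.

I'll keep the NaCl protocol, screen a negative-stain grid as I normally do, and book the session.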